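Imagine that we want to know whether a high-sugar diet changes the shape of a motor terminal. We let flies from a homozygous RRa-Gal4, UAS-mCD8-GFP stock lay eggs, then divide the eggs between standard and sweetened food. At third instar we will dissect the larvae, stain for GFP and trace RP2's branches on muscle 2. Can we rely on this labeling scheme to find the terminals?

Recall when RP2 goes missing with this driver. An outcross leaves one copy of the driver-GFP chromosome, and third instars then show essentially only aCC. Now look at the parents here. Both come from the homozygous stock, so every larva has two copies, the genotype that labels RP2. Whether the extra driver or the extra reporter matters more, we have both. Results differ between labs, so confirm the label in your first fillets, as you would with any stock. We keep the design, split the eggs and trace the terminals.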